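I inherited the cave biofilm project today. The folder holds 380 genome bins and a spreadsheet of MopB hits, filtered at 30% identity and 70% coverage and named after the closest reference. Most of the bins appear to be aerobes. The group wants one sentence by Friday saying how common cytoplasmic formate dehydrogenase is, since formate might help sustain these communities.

My first instinct is to make sure Nqo3/NuoG is among the references and inspect only the weak matches. That won't be enough. This complex I subunit shares the enzyme's fold and iron-sulfur domains, and losing the metal ligand costs it almost nothing in score. With so many aerobes, a substantial share of my confident hits could be NuoG. I have to measure that share here.

So every candidate goes into the alignment. I'll translate full genes from the contigs, preserving selenocysteine codons that annotation may have read as stops, and add characterized proteins from both families. A solved structure will distinguish the metal-ligand column from the iron-sulfur cysteines. Cysteine or selenocysteine there means I keep the sequence, a clear absence means I drop it, and anything unreadable stays unresolved. I'll compare those decisions with a tree and the neighboring genes.

Then I'll divide bins with a retained gene by 380, with and without unresolved cases, and record the fraction of hits dropped. Until then, Friday's sentence can only say "formate dehydrogenase-like or Nqo3-like homologs."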